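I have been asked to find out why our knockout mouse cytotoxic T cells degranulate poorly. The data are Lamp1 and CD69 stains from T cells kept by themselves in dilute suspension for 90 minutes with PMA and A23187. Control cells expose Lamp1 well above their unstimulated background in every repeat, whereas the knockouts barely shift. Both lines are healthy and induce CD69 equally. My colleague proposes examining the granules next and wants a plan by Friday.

Does this really point to the granules? I would hesitate if the deficit had appeared in cocultures. PMA and ionophore bypass proximal TCR signalling, but the extra secretion that targets elicit still needs integrins. A cell that grips poorly can therefore remain Lamp1-low despite normal CD69 and centrosome polarisation.

These tubes held only T cells, though. The missing response is the one the drugs produce by themselves, so failed target contact cannot explain it. That response can be modest, and labs report mixed results, which makes it worth checking in one's own cells. Our controls already settle that by clearing background every time. I agree that this looks like a secretory defect, and I will plan accordingly.

First I will stain permeabilised cells for total Lamp1 and granzyme B, to see whether granules are present and loaded. Then I will follow labelled granules by live imaging during stimulation. Failure to reach the membrane would suggest transport, arrival without staying would suggest docking, and staying without release would suggest priming or fusion.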